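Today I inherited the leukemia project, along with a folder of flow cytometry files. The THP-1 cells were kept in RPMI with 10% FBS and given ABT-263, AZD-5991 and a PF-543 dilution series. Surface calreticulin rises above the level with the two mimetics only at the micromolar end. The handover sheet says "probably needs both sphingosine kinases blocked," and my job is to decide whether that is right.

I need to move the assay into 5% delipidated FBS and look hardest at 100 nM PF-543. These cells were sitting in serum-derived sphingosine-1-phosphate (S1P), so they could have had plenty of product even with SphK1 shut down. The old files therefore cannot establish a need for SphK2 inhibition. Going straight to knockouts in that medium would risk the same mistake.

After 24 hours in complete medium, I'll wash the cells and split them between delipidated and ordinary FBS, both at 5% and lot-matched. Lipid removal may sensitize them, so each arm needs its own submaximal mimetic dose. Then I'll titrate PF-543 for 20–24 hours, with and without mimetics. My readout in each arm is calreticulin with the combination divided by calreticulin with mimetics alone.

If 100 nM works, SphK1 inhibition looks sufficient in that medium, and I'll check it genetically there. If only micromolar doses work despite confirmed SphK1 inhibition, I'll pursue SphK2 or another target. Support for S1P masking is limited, so I'll also add back albumin-bound S1P at our ordinary medium's measured concentration.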